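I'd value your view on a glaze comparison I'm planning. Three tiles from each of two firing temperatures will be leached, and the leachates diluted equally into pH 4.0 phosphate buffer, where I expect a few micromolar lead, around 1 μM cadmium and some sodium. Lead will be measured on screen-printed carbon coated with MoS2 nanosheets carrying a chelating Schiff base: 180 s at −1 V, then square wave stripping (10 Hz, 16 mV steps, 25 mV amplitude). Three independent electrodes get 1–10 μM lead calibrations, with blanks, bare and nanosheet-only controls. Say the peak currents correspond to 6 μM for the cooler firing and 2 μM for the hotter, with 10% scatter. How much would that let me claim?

Let's follow a lead ion out of the glaze. It sits dissolved in the leachate, then meets phosphate and waits. At pH 4 nearly all the phosphate is protonated, but lead phosphates are so insoluble that a few micromolar can still be supersaturated in strong buffer. Our ion could therefore drop out on standing. To invent a threefold difference, though, we would have to lose two thirds of the lead selectively from the hotter tiles' samples. With equal handling, precipitation would more likely shrink the gap. We can dilute just before measuring and check recovery of a spike.

Next our ion reaches the coating and is reduced to metal during the 180 s at −1 V. Some cadmium may deposit beside it, so could we confuse them? As we sweep positive, cadmium leaves at roughly −0.8 V, while lead stays until roughly −0.5 V. That gap spans well over a dozen of our steps and normally resolves cleanly. At around 1 μM, with little driving force for deposition, cadmium is very unlikely to supply a difference equivalent to 4 μM lead. Sodium simply stays dissolved.

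So, with a well-behaved calibration, we can claim that the cooler-fired tiles released about three times as much lead under this leach, a difference far beyond 10% scatter. The 6 and 2 μM describe the diluted solutions, so absolute release needs the dilution factor, leach volume, tile area and spike recovery. The result applies to this glaze and these firings, and does not establish that either is food safe.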